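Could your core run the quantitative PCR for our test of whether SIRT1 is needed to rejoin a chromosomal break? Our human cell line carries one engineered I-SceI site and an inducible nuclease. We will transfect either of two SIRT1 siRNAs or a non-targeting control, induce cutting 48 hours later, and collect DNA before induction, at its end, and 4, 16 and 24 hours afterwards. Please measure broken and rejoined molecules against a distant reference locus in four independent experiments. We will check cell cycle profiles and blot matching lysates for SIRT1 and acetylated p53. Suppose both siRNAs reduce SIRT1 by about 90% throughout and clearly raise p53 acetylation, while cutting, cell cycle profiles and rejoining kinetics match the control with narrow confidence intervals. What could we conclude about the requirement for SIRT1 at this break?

The measurements you want are well suited to quantitative PCR. The distant locus corrects for DNA input, and although a precisely rejoined site looks like one that was never cut, your samples before and after induction establish how much was broken. Measuring both species helps distinguish rejoining from ends that merely disappear through resection. Matched cutting and cell cycle profiles remove two ways a defect could be masked, and a time course with narrow intervals should catch an appreciable delay. I would believe that these cells rejoin the break normally.

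What that says about SIRT1 depends on the tenth that remains. Two siRNAs and blots throughout show that depletion is real and lasting, but a lysate averages over the whole cell. SIRT1 is an enzyme that can be recruited to damaged chromatin, and each of your cells has just one engineered site to attend to. A tenth of the normal supply could still be thousands of molecules, of which that site might need very few. The amount working at the break could be almost unchanged.

Does the rise in acetylated p53 close that gap? It shows that SIRT1 has become limiting for one substrate spread through the nucleus. It cannot show that SIRT1 is limiting on a short stretch of chromatin where it may be concentrated. You could therefore obtain every result you describe whether SIRT1 is dispensable or is essential in small amounts. The second siRNA leaves the same residue, and more replicates would not separate those possibilities. I have no firm basis for choosing between them, and doing so would take a test such as repeating the assay in verified knockout cells.

We can run the samples as proposed, and you could confidently report that reducing SIRT1 by about 90% does not measurably alter rejoining kinetics at this site, with your intervals stating how large an effect is excluded. Whether rejoining requires SIRT1 at all would remain open.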